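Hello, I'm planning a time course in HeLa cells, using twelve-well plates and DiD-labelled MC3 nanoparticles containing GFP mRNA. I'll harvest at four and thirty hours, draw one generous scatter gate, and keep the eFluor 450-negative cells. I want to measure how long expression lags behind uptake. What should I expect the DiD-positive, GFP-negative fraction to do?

It will probably shrink, but you are comparing percentages in a population whose membership can change. When a treatment injures some cells and they later disappear, their loss resembles recovery. Your lag could therefore look longer than it is.

These particles can quickly create a damaged group that has reduced forward scatter and carries plenty of label, yet hardly expresses. It can dwindle by thirty hours. Expect eFluor 450, at least at 1:2,500, to leave about half of it in your live gate, although propidium iodide with Annexin V detects virtually all of it.

At both times, stain unfixed cells with that pair in calcium-containing binding buffer, and acquire without washing. Locate the GFP-negative cells on the scatter plot, and record absolute counts for each population. Estimate the lag only from stain-negative cells with normal scatter.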